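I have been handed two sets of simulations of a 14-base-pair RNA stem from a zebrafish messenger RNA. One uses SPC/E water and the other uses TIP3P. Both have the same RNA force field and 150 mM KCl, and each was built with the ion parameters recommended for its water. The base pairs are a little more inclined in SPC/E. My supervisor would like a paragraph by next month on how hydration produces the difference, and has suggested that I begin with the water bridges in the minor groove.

Before I write about hydration, I should list what changed. The recommended K⁺ has a different radius and well depth in each water, so these runs differ in their ions too. The SPC/E version tends to sit more in the major groove and on the phosphates, where it could compact the helix by screening backbone repulsion. Having 150 mM in both boxes tells me nothing about whether binding is equal. A correlation between bridges and inclination would not help either, since bridges could simply follow a shape set by the ions.

What I need most is two more setups: SPC/E with the TIP3P ions, and TIP3P with the SPC/E ions. I will use these only for diagnosis. All four must have matching box sizes and ion numbers, because both affect binding.

I will start with a microsecond per run and include replicates. The effect is likely to be around a degree, so I need noise of a few tenths or less. I will average inclination over the central ten pairs, dropping two at each end, and skip end-to-end distance because fraying distorts it.

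Writing I(water, ions), with S for SPC/E and T for TIP3P, my ion effect is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Subtracting that from I(S,S) − I(T,T) leaves the water effect. If the two swaps disagree beyond the replicate spread, I will report a water–ion interaction.

Then I will histogram each cation's distance to the nearest RNA atom and count ions within the minima, which should lie near 3.5 and 6.3 Å. If binding and inclination both follow the ion set, I have my explanation.

For now, my draft will call the ion parameters the likely main cause, with some contribution from water. The evidence for that is narrow, so my own swaps must decide. They will not tell me which setup is more realistic.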